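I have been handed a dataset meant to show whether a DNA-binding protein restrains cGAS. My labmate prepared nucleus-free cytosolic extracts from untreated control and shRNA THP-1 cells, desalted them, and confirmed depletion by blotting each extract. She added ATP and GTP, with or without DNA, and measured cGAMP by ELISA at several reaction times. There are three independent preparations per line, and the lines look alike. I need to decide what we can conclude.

A silenced transcript can come back when living cells are stimulated, even if its level in control cells never moves. The evidence is slim, but had she transfected DNA into cultures overnight, I would want the target measured at harvest before believing a null result. Here the DNA went into desalted extracts without nuclei. They cannot re-express the gene, and the blot was done on the very material she assayed. I can accept the depletion and treat this as a normal enzyme comparison.

First, I will check the ELISA standards and confirm that the diluted samples fall within the working range. Readings near either end of the curve could compress a real difference.

Second, I will subtract the matching no-DNA value from each reaction and divide by the amount of extract protein. That gives DNA-dependent product on a common scale.

Third, I will plot cGAMP against time and fit a slope to the early, linear portion. Endpoints alone could agree merely because both reactions had leveled off.

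Fourth, I will calculate log2(knockdown rate / control rate) for each pair of preparations, then convert the mean and its confidence limits back to ratios. My sample size is three, however many ELISA wells she filled.

Fifth, I will look up the DNA concentration. A large excess could hide the effect of a protein that competes with cGAS for DNA, so that concentration belongs in the conclusion.

Finally, I will write down what the interval supports. If it is tight around 1, depletion did not appreciably change cGAMP synthesis in these extracts under these conditions. If it is broad, we need more preparations. I will limit the claim to extracts, because regulation that depends on an intact cell would be lost in this assay.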